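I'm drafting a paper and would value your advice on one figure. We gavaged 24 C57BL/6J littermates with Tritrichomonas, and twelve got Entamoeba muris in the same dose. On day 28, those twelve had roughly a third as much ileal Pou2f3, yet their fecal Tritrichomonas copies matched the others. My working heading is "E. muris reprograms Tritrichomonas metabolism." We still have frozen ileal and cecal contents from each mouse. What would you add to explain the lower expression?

Add Tritrichomonas qPCR on the cecal contents before you keep that heading. Your co-infected mice may harbor fewer protists while passing just as many copies, and Pou2f3 tends to follow what is in the cecum.

Take about 150 mg per mouse, bead-beat, hold at 95°C for five minutes, and bead-beat once more before purifying DNA. Measure ribosomal DNA copies against serial amplicon dilutions beginning at 10⁷. Leave the ileal tubes frozen, as they often give failed or scattered readings. A succinate assay will not decide the matter either, because cecal levels can remain high in weak responders.

Make two panels showing Pou2f3 against cecal and fecal copies, then regress expression on cecal burden, group and sex. If the twelve fall at the low end of a common line, write "The weaker tuft response was associated with lower cecal Tritrichomonas burden." If they fall below the others at matching burdens, another mechanism deserves testing.

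Keep either claim modest. This is correlation, and genus-level primers cannot separate succinate secretors from nonsecreting species or pseudocysts.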